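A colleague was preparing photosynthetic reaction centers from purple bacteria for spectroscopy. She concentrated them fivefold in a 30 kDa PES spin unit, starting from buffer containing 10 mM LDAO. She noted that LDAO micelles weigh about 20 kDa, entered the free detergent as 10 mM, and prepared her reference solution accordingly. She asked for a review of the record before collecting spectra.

That entry probably understates free LDAO about fourfold. Micelles lighter than the cutoff need not pass, because retention depends on the device and starting concentration. This membrane lets very dilute LDAO through but holds back much of it at 10 mM.

Use final = initial × [1 + cf × (n − 1)]. With a retention factor cf of roughly three quarters and fold concentration n = 5, expect around 40 mM. That factor is only approximate, so she should spin the same buffer alone and assay the feed, retentate and filtrate before remaking her reference.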